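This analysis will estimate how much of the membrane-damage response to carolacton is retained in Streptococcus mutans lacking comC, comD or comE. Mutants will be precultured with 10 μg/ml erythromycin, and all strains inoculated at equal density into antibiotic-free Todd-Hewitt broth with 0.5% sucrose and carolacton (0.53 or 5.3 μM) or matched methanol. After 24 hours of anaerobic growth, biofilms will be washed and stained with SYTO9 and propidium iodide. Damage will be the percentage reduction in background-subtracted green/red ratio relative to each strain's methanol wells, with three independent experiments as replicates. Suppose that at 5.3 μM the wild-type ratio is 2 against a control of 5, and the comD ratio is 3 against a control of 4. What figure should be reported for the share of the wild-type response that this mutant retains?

Let's put each strain against its own control. The wild type falls from 5 to 2, a 60% reduction, and comD falls from 4 to 3, a 25% reduction. Dividing 25 by 60 gives us 0.42.

Now we ask whether the different baselines really cancel. If the mutant's biofilm simply takes up the dyes differently, scaling its ratio by a constant factor, they do. If it starts with more damaged cells, cancellation is less exact, and we could worry that it has little room left to fall. But its baseline is only 20% lower, and the wild type shows that the assay reads down to at least 2, so a floor is unlikely to explain stopping at 3.

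We also have erythromycin in only the mutant precultures. However, these strains are resistant, the drug is diluted into antibiotic-free medium for 24 hours, and treated and methanol wells share that history. It would have to alter carolacton sensitivity lastingly, which is unlikely.

So we report that comD retains about 42% of the wild-type response at 5.3 μM, calculated within each experiment to obtain its uncertainty. We give both control ratios alongside, and describe it as the relative reduction in green/red ratio, which is not a count of cells killed.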